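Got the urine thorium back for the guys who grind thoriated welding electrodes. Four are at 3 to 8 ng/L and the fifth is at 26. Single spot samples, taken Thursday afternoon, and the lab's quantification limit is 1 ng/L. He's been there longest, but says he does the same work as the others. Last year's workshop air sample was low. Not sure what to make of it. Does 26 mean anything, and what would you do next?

It's worth repeating, but one spot result of 26 ng/L doesn't establish a higher intake. Unexposed people typically show a few ng/L, sometimes ten or more depending on diet and locality, so the other four look like background. His is well above the quantification limit, but concentrated urine or a speck of dust from his hands or overalls could account for it. If it is real, long service is a plausible explanation, because thorium oxide stays in the lungs for years and dissolves slowly. He could also simply work closer to the wheel.

First, ask the lab for creatinine on all five samples and a rerun of his. Then get two 24-hour collections from him, at home after a weekend or longer away, in lab-supplied acid-washed containers. Include a container blank, a colleague and a couple of unexposed local people. If his level drops to theirs, contamination or urine concentration is likeliest, though a small recent intake is possible. If it stays up, suspect retained thorium, and ask about previous jobs, TIG welding, well water and clay or mineral supplements.

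Don't convert this result into a dose. It is only about 0.1 mBq/L of thorium-232, but so little inhaled oxide reaches urine that a small, persistent excess can represent a significant intake. For the same reason, the other four results don't prove good control. If his is confirmed, involve your radiation protection adviser and occupational physician, and have a dosimetry service model his intake from the excess over background, assuming slow (Type S) absorption over his years of service. That estimate depends heavily on dissolution rate, so ask about lung counting as a check, though he may be below its detection limit. Ask too about faecal analysis, which is more sensitive to recent insoluble intakes.

Meanwhile, watch him work, take personal air samples during grinding and wipe-test the bench. A general workshop sample can easily miss the plume at someone's face, so last year's result can't overrule a confirmed urine excess. Sample him individually over several shifts with a head validated for coarse dust, since some read low and colleagues' intakes can differ twofold. Use an enclosed or extracted grinder, and clean by wet wiping or with an H-class vacuum. Best of all, switch to lanthanated or ceriated electrodes, which suit most jobs. I'd tell him that it's an unconfirmed result that needs checking, and that he can keep working.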